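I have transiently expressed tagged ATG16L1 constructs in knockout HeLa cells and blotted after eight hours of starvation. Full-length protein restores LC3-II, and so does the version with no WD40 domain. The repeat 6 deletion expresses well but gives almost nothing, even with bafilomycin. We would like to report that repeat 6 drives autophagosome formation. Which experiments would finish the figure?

Read the repeat 6 lane against the whole-domain deletion first. Both lack repeat 6, yet one lipidates LC3, so suspect interference from the leftover propeller. Any single-repeat deletion is likely to fail this way, and bafilomycin only preserves LC3-II that has been made.

Build stable, expression-matched lines, keep the knockout control, and confirm that full-length rescue resembles parental cells. Co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after starvation. A damaged propeller can prevent FIP200 binding without removing its site. Losing FIP200 while keeping ATG5 would suggest faulty recruitment, though it would not prove misfolding.

Next, test whether the domainless protein is really healthy, since eight hours gives a slow mutant time to respond. Harvest at 0, 1, 3, 6 and 12 hours, and calculate flux as normalized LC3-II with bafilomycin minus that without. Compare long-lived protein degradation in untreated lines too, because it may be as low as in the knockout. Other groups have seen little harm from whole-domain removal, so verify both defects before describing them.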